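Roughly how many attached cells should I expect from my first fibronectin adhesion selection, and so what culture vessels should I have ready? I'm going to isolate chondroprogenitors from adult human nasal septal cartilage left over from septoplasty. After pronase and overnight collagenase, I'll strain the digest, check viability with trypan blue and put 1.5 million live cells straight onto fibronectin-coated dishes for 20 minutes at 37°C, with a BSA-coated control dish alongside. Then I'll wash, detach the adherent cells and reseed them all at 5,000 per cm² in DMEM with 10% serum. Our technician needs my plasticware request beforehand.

At 5,000 cells per cm², each 1% of the 1.5 million cells recovered supplies 15,000 cells and needs 3 cm². Progenitors are a small minority, which suggests small wells, but the vessel size depends on how many cells attach, and each step affects that number.

Pronase and the proteases in collagenase preparations attack surface proteins as well as matrix, including potentially the integrins needed to bind fibronectin. Trypan blue reports only membrane integrity, so live cells plated straight from the digest may attach poorly. A recovery culture could restore receptors, but it would also increase adhesion among ordinary chondrocytes and change the selection. Since pronase is used before the overnight step, some receptor replacement may already have occurred.

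Fibronectin introduces the opposite risk. It binds any cell with active α5β1 integrin, which differentiated chondrocytes also carry, and digestion removes the pericellular matrix that would shield their receptors. Twenty minutes favors fast binders without guaranteeing that they are rare, particularly in nasal tissue, which need not behave like articular cartilage. The BSA dish reveals nonspecific sticking but cannot distinguish these two cell types.

Washing and detachment then lose cells, with the greatest consequence when few have attached. Straining and counting precede the selection, so losses there are already accounted for.

A reasonable planning estimate is therefore 1–10%, or 15,000–150,000 cells, needing 3–30 cm². That is too uncertain to define the whole order. Poor attachment at 0.1% would give 1,500 cells, enough for one well of a 96-well plate, while broad attachment at 50% would give 750,000, needing 150 cm². Covering both extremes costs little because unopened plastic keeps.

The request should be one 96-well plate, one 24-well plate, one six-well plate, two T25 flasks and three T75 flasks, in addition to the coated dishes. Count the detached cells in a small volume and divide by 5,000 to obtain the area, using wells below about 125,000 cells and flasks above that.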